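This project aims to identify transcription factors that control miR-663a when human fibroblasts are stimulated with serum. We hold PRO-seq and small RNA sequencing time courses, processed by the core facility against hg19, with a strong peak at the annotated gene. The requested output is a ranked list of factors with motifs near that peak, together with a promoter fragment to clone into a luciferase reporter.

Peaks like this arise when an aligner places short reads at the best match its reference offers. Because hg19 omits most ribosomal DNA, reads from hundreds of repeats can pile up on a similar sequence elsewhere. The ribosomal 5′ external transcribed spacer contains miR-663a, so scanning beside the annotated peak could rank factors for the wrong promoter.

Source assignment will therefore precede motif analysis.

1. We will locate every match to the mature sequence in a complete assembly.
2. We will reprocess raw reads, preserving multimappers and ribosomal reads, against one full 45-kilobase repeat, the annotated locus and housekeeping genes.
3. Only correctly stranded reads covering distinguishing bases will count as evidence for a locus. Within the spacer, where precursor transcription dominates PRO-seq, we will consult NET-seq prepared with α-amanitin and rRNA depletion.
4. We will delete the annotated hairpin, verify it by sequencing and compare mature RNA with parental levels. Transcription alone cannot identify the supplier, and published evidence is mixed, so our fibroblasts need their own test.

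Ranking and cloning will proceed at the annotated promoter only if the mature RNA depends substantially on that locus.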